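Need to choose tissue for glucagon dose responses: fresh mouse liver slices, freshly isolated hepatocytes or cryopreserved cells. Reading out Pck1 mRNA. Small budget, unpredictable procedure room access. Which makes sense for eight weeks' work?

I'd choose cryopreserved, plateable mouse hepatocytes, provided a trial vial responds to glucagon. They remove your dependence on the procedure room, and qPCR needs so few cells that four or five vials could cover the project. Ask for a single lot with attachment data, and have the supplier reserve it while you test. Suspension-grade cells won't do.

Plate on collagen I at the supplier's density, typically around 50,000 to 100,000 viable cells per well in a 48-well plate. Change the medium after three to four hours of attachment, then leave them overnight in serum-free, insulin-free medium. Insulin strongly suppresses Pck1 and is in most maintenance supplements, so check yours. Dexamethasone enhances induction, so try 10 nM and none in the pilot, then keep it constant. Treat the next morning, as responsiveness declines in culture.

Use vehicle and about seven glucagon concentrations from 0.01 to 100 nM, in duplicate or triplicate, and harvest at two to three hours. Dissolve glucagon in dilute acid, freeze single-use aliquots and dilute with 0.1% BSA to limit sticking. Include 10 µM forskolin and measure G6pc alongside Pck1, normalizing to Tbp or Rplp0. If forskolin works but glucagon doesn't, suspect the peptide or receptor loss. If neither works, look at the medium and cell health.

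Spend two weeks on the pilot and four on at least three independent thaws, leaving two spare. Repeated thaws of one lot measure experimental reproducibility, so confirm with a second lot if you want to generalize across animals.

Fresh hepatocytes are better if a nearby lab already perfuses routinely and will share, or if you need a particular genotype. They usually respond more strongly and cost less, making them my fallback if the trial lot fails, but learning perfusion with uncertain access could consume your eight weeks. Slices only make sense if you need intact architecture and already have a working slicer setup, since they still require room access and give noisier curves.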